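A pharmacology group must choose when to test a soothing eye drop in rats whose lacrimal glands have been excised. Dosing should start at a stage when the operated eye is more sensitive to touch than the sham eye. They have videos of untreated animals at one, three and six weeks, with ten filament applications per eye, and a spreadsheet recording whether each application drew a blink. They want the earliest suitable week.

The choice depends on what the spreadsheet's blinks represent. An application consists of pressure followed by release, so it has four possible outcomes. Among N valid applications, let a have a blink during pressure only, b on release only, c in both phases and d in neither.

The response to pressure is S = 100 × (a + c) / N. The release-only score is R = 100 × b / N. The spreadsheet counts everything except d, so it gives the combined score C = S + R.

Subtracting sham from operated values gives ΔC = ΔS + ΔR. Thus ΔC can be positive while ΔS is negative, provided release blinking rises enough. This can happen a week after excision. Choosing by ΔC could mean testing a desensitizing drop on eyes that already respond too little to pressure.

Since S cannot be recovered from C, the videos must be rescored. Mark when the tip lands and when it leaves. Assign closures beginning between those frames to pressure, even if they push the tip away, and new closures immediately afterward to release. A fixed interval from landing will not do, because its contents depend on hold time. Check that holds were consistent, and settle the release window on blinded pilot clips. Half a second is an untested first guess, and spontaneous blinks should seldom fall inside it.

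Calculate S, R and C for every eye and week. Confirm that sham S is around 50%, and compare blinking with equal unstimulated intervals, because dryness raises the background rate. Then choose the earliest week at which S convincingly exceeds sham. If none qualifies, these data support no start date.

Report any week with lower S but higher C as showing reduced pressure responses with increased release blinking, alongside epithelial nerve density if available. Capsaicin responses and spontaneous blinks cannot qualify that week, since both can rise as S falls. Release blinks have no established cause, and the reversal's timing is thinly supported, so the group's own footage must decide.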